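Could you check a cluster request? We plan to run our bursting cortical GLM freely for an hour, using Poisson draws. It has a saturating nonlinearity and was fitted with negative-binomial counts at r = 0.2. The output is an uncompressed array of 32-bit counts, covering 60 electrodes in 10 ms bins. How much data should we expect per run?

Overflow during bursts is no concern, since 32 bits hold vastly more than any plausible count.

Your change of sampler did make me pause, because it alters the noise in a process that feeds on its own output. Where activity sustains itself at a ceiling, random lulls can be what ends it. In these models, negative-binomial zeros probably do that job, so Poisson draws with unchanged parameters give frequent, longer bursts. It is refitting under Poisson that makes them sparse.

For that to affect storage, though, file size would have to depend on activity, as it does with spike lists or compression. Your array spends four bytes on each entry, whether it holds zero or twenty. Your bursts may well lengthen without adding a byte.

An hour is 360,000 bins, and multiplying by 60 electrodes and four bytes gives 86.4 MB. Request that per run, plus any header.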